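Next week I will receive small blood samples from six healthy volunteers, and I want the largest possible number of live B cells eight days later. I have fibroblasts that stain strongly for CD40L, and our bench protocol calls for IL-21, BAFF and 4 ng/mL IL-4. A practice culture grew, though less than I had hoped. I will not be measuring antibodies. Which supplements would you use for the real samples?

Use 10 ng/mL IL-21 and leave out the IL-4 entirely. Despite its reputation as a survival factor, IL-4 can cost viability and yield in these cultures even at 1 ng/mL, and strongly expressing feeders like yours make that worse. Without it, they should serve well, and BAFF is unlikely to add much. Because this may vary with feeder line and donor, split some practice cells between zero and 4 ng/mL IL-4 and compare absolute live counts at harvest. Save IL-4 for IgE work, preferably on plenty of weakly expressing feeders.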